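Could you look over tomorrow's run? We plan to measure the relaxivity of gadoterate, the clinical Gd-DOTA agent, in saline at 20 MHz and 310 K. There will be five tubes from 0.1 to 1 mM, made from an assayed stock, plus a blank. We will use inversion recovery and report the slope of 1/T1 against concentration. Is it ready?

Your fit allows one relaxivity for every tube, so I asked whether anything could make that untrue. A false constraint gets absorbed into the fitted value, often with a convincing line. With peptide conjugates, even short hydrophilic ones, r1 can double between roughly 0.02 and 2 mM, probably because they cluster and tumble more slowly. Those need r1 calculated tube by tube over two decades.

That problem requires molecules whose state changes across the series. Gadoterate has no peptide or other sticky appendage. At these concentrations in saline it remains a small, separate complex, and its linear response is textbook behaviour.

So yes, run the five tubes and blank as planned. Fit 1/T1 in s⁻¹ against mM Gd, and report the slope as r1 with its uncertainty, field, temperature and medium.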